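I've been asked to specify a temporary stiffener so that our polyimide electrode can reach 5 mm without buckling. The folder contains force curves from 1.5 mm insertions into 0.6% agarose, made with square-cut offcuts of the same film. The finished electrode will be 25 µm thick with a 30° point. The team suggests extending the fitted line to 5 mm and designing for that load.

Those offcuts have flat ends. They probably made conical cracks and compressed the gel, producing slopes perhaps tens of times those of a point cutting straight. Extrapolating could oversize the stiffener, and added thickness could itself encourage cones. Yet I can't assume constant force either, because friction may multiply the load at depth, and sharp probes behave inconsistently across labs. I'll drive pointed, stiffened prototypes the full 5 mm, film their cracks with DiI, and measure pull-out force for friction. Their largest load, plus generous margin, will set my specification for agarose only.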